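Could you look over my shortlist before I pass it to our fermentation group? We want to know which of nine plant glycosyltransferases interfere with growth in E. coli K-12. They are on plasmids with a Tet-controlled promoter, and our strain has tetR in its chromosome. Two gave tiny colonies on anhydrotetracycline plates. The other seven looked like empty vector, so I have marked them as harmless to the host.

Hold that label until you have transformed all nine into the parent strain lacking tetR. Induction can leave enough repression to hide an inhibitor, and extra inducer or reduced TetR may not cure that. Use equal DNA amounts, and confirm that each preparation transforms your uninduced TetR strain normally. Calculate colonies per microgram relative to empty vector in the same host. Flag anything repeatedly below about 0.01 without TetR, along with your two induction hits. That cutoff comes from limited mycobacterial evidence, so calibrate it with replicates and a known inhibitor. Clear only constructs that transform and grow normally both ways.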